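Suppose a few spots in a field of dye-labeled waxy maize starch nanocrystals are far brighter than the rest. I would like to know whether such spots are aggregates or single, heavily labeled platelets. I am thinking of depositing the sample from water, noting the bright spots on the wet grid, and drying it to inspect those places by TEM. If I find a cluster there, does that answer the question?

Only if the cluster was already there when you took the fluorescence image. GFP-labeled bacterial cellulose nanocrystals applied in water move and tend to form clumps as the grid dries. Should starch do the same, your preparation could create the very aggregates you are looking for. Drying before both images is no safe shortcut, since it greatly weakens the cellulose crystals' fluorescence.

Those crystals clump less, and can be matched between microscopes, when deposited in 1% gelatin. My own view is that drying pushes weakly held particles around and gelatin keeps them separate and still. I would want to see it help dyed starch before building a conclusion on it, and you can check as follows.

1. Prepare labeled nanocrystals at 0.002 mg/mL, borrowing the cellulose concentration as a starting value.
2. Add an equal mass of 2% food-grade gelatin to one sample and an equal mass of water to a second.
3. Incubate the pair for 15 minutes at 45 °C, and let them return to room temperature.
4. Pipette 5 µL of each onto its own finder grid from the same box. Blot after 2 minutes.
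5. Map around 20 spots on each while wet, avoiding the bars and their background. Choose well-separated spots of ordinary brightness for this count, and note the very bright ones separately.
6. Dry the grids, and count by TEM how many ordinary spots correspond to unclumped particles in the expected positions. Make sure thin platelets have enough contrast to be seen.

If ordinary spots have vanished or also lead you to heaps of platelets, a heap at a bright spot tells you little.

Choose gelatin if it improves the count and the platelets stay visible, or water if it preserves the map equally well. Then call a bright spot an aggregate when it matches a cluster and its mapped neighbors are still in place.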